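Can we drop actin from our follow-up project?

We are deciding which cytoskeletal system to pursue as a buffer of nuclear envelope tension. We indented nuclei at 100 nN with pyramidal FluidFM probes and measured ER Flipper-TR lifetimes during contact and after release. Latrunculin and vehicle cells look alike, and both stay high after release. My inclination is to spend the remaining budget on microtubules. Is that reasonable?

Keep actin for now, because pyramids can mask its contribution. Pulling one out also appears to stress the cell again, pushing envelope and ER lifetimes above their indented values, so your release images probably do not show simple recovery. Check each cell by subtracting the last contact lifetime from the first after release, and compare with untouched and continuously indented controls. Then repeat latrunculin against vehicle using sharpened cylinders of similar stiffness, which load more locally and avoid that rise. The evidence for this is thin, so let that pilot guide your budget.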